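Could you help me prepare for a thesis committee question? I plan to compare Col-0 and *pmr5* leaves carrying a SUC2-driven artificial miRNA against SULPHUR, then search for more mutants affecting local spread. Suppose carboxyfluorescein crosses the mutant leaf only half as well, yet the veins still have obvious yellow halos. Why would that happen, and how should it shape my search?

You should expect that combination. Both *pmr5* and *pmr6* impair movement between leaf cells while leaving SUC2 halos reduced but readily visible.

Tell your committee that the reason is unsettled. Delivery through the phloem and primary plasmodesmata may get around a defect in secondary plasmodesmata. It may also be that a partial loss is just hard to see in a halo. Even a difference between two reporters wouldn't tell you which type of channel is affected.

The practical remedy doesn't depend on resolving this. Make a single-locus line expressing your miRNA from ATML1, at an abundance resembling that of your SUC2 line. Its blades will bleach as the miRNA passes from epidermis to mesophyll, and *pmr5* will partly restore the green, giving you a positive control. Select M2 seedlings with a smaller chlorotic fraction than the parent. For any with reduced miRNA, work out mesophyll abundance over epidermal abundance, and keep those below the parental value. Then check that AGO1 loading is normal, to help separate transport from silencing within cells. Build your search on the ATML1 line.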